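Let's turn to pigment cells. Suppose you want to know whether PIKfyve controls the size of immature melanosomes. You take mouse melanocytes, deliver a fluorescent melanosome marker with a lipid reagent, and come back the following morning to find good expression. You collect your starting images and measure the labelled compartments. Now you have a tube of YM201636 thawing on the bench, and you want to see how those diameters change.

Before that drug goes on, wash every dish, controls included, at least three times with warm complete medium. Then dose in fresh medium. Why bother? One medium change leaves transfection reagent behind, and YM201636 can drop out of solution when they meet. You could underestimate the effect and still see vacuoles, because a fraction of the dose can make them. This is bench experience, and we don't know how much gets lost. So compare with your transfected vehicle dish under the microscope, and if you spot new crystals, repeat with more washing.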